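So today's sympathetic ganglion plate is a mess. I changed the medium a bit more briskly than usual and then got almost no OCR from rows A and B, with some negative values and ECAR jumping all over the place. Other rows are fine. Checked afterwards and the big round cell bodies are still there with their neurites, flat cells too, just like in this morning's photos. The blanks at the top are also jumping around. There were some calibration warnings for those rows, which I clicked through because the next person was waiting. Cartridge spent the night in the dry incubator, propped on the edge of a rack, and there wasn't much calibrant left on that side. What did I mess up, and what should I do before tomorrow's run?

Most likely the sensors in rows A and B didn't hydrate properly, because the tilted cartridge left them short of calibrant overnight. The calibration warnings and jumping blanks both point there, and your cells are still attached, so the brisk medium change is unlikely to be responsible.

For tomorrow:

1. Hydrate a fresh cartridge tonight with 200 µL of calibrant per well for a 96-well plate, or 1 mL for a 24-well plate.
2. Keep it flat at 37 °C without CO2, in a sealed box with wet paper towels. Lift and lower the sensors once to release bubbles.
3. Check that every sensor is submerged before loading the ports. Hydrate a spare if you can, since starting over takes at least four hours.
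4. If calibration flags wells, leave the cells in the incubator, check the calibrant and recalibrate. If the same rows fail with a well-hydrated cartridge, have the instrument checked.

For today's data, exclude rows A and B and remove their blanks from the background group, then recalculate. Bad blanks affect every well, including the rows that look fine. Those rows should be usable if the remaining blanks are stable and you still have your controls.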